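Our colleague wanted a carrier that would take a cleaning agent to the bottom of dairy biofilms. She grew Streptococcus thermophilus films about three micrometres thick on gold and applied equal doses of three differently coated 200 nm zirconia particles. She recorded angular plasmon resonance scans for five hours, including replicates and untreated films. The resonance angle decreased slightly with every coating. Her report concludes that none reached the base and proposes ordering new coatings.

The order should wait until she has examined dip depth. A loosening biofilm lowers the refractive index at the gold and can outweigh incoming particles for many hours. A falling angle at five hours therefore fits both successful and failed penetration. Scattering by particles at the base, however, can already be raising the minimum reflectivity.

She should reopen the unscaled scans, fit each dip locally, and tabulate its minimum reflectivity minus the value at injection. After removing the untreated films' change, she should look for increases that persist and exceed the spread among replicates. The coating with the quickest and largest increase becomes the leading candidate. Tracking the waveguide feature would not settle the matter, because it is often weak in such thin films and can be lost altogether.

Support for this approach comes from a different organism and particle, so her ranking needs checking. A 24–48 hour repeat could reveal a delayed angle rise above baseline, and confocal sections would distinguish deep particles from restructuring that also makes the dip shallower.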